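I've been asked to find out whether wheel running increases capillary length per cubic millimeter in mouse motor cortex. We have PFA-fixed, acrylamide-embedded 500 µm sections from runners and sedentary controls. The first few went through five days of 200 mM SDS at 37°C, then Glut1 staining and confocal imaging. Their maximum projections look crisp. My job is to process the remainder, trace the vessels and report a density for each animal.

My tracing will treat any unstained capillary as absent, and a projection can look crisp from surface vessels alone. That makes the five days worrying. Glut1 should label about equally well after one or two days of this treatment, but less deeply after three, probably owing to epitope damage. Treating both groups alike won't recover missing vessels.

Before tracing, I'll segment the existing stacks plane by plane and plot mean vessel intensity minus mean nonvessel intensity against depth. Reports on clearing time conflict, so I'll also clear spares from three mice for 24, 48 and 72 hours, stain them for 18–24 hours, and acquire matching full-thickness stacks. I want the duration whose curve drops to half-maximum furthest in, provided it remains bright. A faint, flat curve could just mean little Glut1 is left to bind.

I'll use that duration for both groups, stain for three days, and verify central capillaries before dividing length by volume. If the original sections have dark interiors, I'll replace them, since they would understate density.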